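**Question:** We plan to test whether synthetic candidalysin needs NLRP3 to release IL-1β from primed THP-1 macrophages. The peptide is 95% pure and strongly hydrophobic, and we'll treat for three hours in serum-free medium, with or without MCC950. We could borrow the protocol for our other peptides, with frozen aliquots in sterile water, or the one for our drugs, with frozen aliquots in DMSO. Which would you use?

**Best answer:** You are giving a water-repelling substance to cells that eat solids. Whatever fails to dissolve is counted in the dose without being freely available, and once swallowed it can provoke a response of its own.

Here the solid would be clumped peptide, and NLRP3 is a known responder to engulfed particles. You could therefore underrate the peptide and credit it with a pathway that probably belongs to the clumps.

Synthetic candidalysin in water can be largely a microparticle suspension, needing roughly ten times the dose for equal cytotoxicity. Labs differ on this, so verify it with your lot, but take the drug protocol. Dissolve the dry powder in neat DMSO at 1 mM, which is 302 µL per mg of net peptide. Pilot 0.1–10 µM, concentrating on 1 µM and below, with 1% DMSO in every well once you know the cells tolerate it. Measure LDH too, and pick a dose where IL-1β is still rising.

Before interpreting the inhibitor, inspect working dilutions at 200× beside vehicle. Then pretreat with 2 µM MCC950 for an hour, including nigericin as a positive control and a small water-prepared comparison. If only the preparation containing particles is inhibited, suspect an artefact.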